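How does an instrument know what produced the light it collects? Often it doesn't.

Botanists locate proteins by attaching a green fluorescent tag. Yet chloroplasts, though they glow mainly red, can show a green outline with no tag present. A protein at the cell surface may thus acquire a second, fictitious address.

Pharmacologists gauge the survival of red fluorescent parasites inside host cells by brightness. Certain plant compounds add light even after washing, probably because the cells retain them and they fluoresce too. The treatment then seems weaker than it is. In each case, something else in the specimen is being counted as the label.

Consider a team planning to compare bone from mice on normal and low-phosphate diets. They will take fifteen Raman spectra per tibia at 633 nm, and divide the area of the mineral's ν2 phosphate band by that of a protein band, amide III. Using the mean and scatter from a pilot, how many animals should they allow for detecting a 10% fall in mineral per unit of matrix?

That calculation presumes that the whole band belongs to the target, whereas light from a neighbour will remain when the target declines. Bone's counterpart to the glowing chloroplast or drug-laden cell is its organic matrix, which adds a shoulder near 393 cm⁻¹. A true 10% loss therefore appears as a smaller percentage, and the team risks using too few mice and dismissing a real effect.

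Untagged or uninfected cells can expose the biologists' backgrounds, but every spot of bone contains its own amount of matrix, so the separation is best made within each spectrum. The shoulder should be neither included as mineral nor treated as baseline. The team should fit 375–500 cm⁻¹ with five Gaussian curves, four for phosphate and one near 392 cm⁻¹ for matrix, and add only the phosphate areas. Pilot ratios calculated that way should set the number of animals.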